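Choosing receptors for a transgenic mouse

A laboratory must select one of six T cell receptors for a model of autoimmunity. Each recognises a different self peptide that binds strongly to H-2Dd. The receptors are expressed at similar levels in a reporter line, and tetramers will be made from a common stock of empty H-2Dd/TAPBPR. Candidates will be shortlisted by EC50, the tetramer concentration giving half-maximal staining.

Load every tetramer overnight at 4 °C, using tenfold more peptide than MHC monomer on a molar basis. After biotin blocking and washing, confirm by SDS-PAGE that TAPBPR, visible at 45–50 kDa in an unloaded control, has disappeared. Only then rank the receptors.

Even strong ligands displace this chaperone slowly, and whatever remains bound after a one-hour incubation survives washing. The resulting EC50 is inflated about 2.5-fold. Because this factor is known for just one peptide and may vary, it cannot be assumed to cancel between candidates, and the best receptor could be rejected.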